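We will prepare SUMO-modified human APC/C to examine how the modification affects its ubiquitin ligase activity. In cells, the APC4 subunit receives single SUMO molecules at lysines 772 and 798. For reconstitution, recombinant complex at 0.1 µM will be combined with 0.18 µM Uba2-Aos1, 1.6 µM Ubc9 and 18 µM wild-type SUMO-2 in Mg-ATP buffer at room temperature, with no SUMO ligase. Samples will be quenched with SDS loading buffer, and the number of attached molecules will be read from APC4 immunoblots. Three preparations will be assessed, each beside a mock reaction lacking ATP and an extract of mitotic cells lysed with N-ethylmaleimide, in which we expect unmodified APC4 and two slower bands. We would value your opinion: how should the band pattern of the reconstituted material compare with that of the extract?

Wild-type SUMO-2 can itself be modified at lysine 11, so a two-unit chain could migrate much like two single attachments. For chains to dominate that band, however, extension would have to outpace modification of the second APC4 lysine. Both native sites are available, no ligase is present to promote extension, and the 180-fold excess of free SUMO offers competing acceptors. Efficient chain growth would also reveal itself as a ladder continuing beyond two additions.

The reconstituted material should therefore show the same two slower bands as the extract, probably with a larger modified fraction and perhaps faint higher species after long incubation. The mock lacking ATP should show only unmodified APC4.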